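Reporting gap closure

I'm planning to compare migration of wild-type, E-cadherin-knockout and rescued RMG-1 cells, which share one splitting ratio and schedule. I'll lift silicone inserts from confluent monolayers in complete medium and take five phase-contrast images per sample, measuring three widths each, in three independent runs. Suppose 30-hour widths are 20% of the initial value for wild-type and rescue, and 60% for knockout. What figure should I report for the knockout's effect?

Let's first turn the remaining widths into closure. Wild-type and rescue have closed 80% of the gap, and the knockout has closed 40%. The rescue's return to the wild-type value ties the difference to E-cadherin loss.

We should ask whether division could explain this, since 30 hours in complete medium gives cells time to multiply. To halve closure by itself, though, the knockout would need a substantial growth defect. All three lines are kept on the same splitting ratio and schedule, and such a defect would compound at each passage until the knockout visibly fell behind. We also start from confluent sheets, where crowding restrains division and early closure comes mainly from cells spreading and moving. A small growth difference could shift the number slightly, but it is unlikely to produce a twofold effect.

So we report that the knockout reduced gap closure at 30 hours by 50% relative to wild-type, from 80% to 40%, a difference of 40 percentage points, and that rescue restored it. We calculate the uncertainty from the three run means. We avoid calling it threefold, since that compares the leftover gaps. Impaired collective migration is the reasonable reading.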